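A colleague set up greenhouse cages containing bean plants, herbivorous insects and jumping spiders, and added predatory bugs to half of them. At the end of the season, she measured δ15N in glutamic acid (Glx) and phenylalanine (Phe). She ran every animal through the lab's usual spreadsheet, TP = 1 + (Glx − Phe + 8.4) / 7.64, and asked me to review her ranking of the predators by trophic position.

This ranking will place every spider about 0.75 of a level too low, so spiders and bugs eating identical prey will seem to feed at different levels. The spreadsheet assumes that each step adds 7.64‰ to Glx−Phe, whereas the step into a spider seems to add roughly 1.9‰.

She should leave the insect rows alone and change the spider rows to:

TP = 2 + (Glx − Phe + 8.4 − 1.89) / 7.64

This removes the spider's enrichment and counts its step as one whole level. Changing the divisor to 1.9 would fail, because the insects below it fractionate normally.

The difference between spiders in the two treatments will stay the same, but their rank against the bugs may reverse. Any cannibalism will still be undercounted.

Support for 1.89‰ is limited, and she should propagate its standard deviation of 1.39‰. Her cages without bugs offer a check: spider Glx−Phe minus herbivore Glx−Phe gives a rough ceiling on the enrichment, which should fall well short of 7.6‰.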